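When you score mitochondrial shape by fluorescence microscopy and the controls look like dots, a rise in form factor is ambiguous. The usual reading, that higher means more fusion, could mistake fragmentation for elongation. This baseline occurs in human monocyte-derived macrophages differentiated with GM-CSF, where form factor is near 1.

The ambiguity arises because form factor, perimeter²/(4π × area), has its minimum of 1 for a circle. Elongation raises it, but so do buds and unresolved clusters. A rod three times longer than it is wide scores about 1.5, as does a circle touching a bud one quarter its diameter.

In these macrophages, 10 mM lactic acid at pH 6.5 gives smaller mitochondrial profiles by electron microscopy on day 3, and a higher confocal form factor on day 5. Budding during fission is one possible explanation for the rise. However, both the day and the method differ, and the mitochondria may instead fragment early and then truly elongate as the cells adapt. Measuring size and shape side by side on the same day is the way to separate these readings.

1. Check the control baseline. If it is near 1, read a rise only as reduced circularity.
2. In your existing images, compare object length and area with same-day controls, and inspect high-scoring objects blind to condition. Longer, smooth tubules favor elongation. Small budded or dumbbell shapes among smaller fragments favor fission. Clumps that split when the threshold changes suggest optical merging, though thin bud necks can split too.
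3. If the answer is still unclear, try same-day electron microscopy or live imaging. On electron micrographs, compare the means and distributions of maximum Feret diameter, each profile's greatest edge-to-edge distance. Smaller profiles are consistent with fragmentation, though thinner tubules or loss of large mitochondria can also produce them.

The geometric ambiguity applies to any dot-like baseline. Don't assume that the macrophage pattern of smaller profiles and higher form factor carries over to other cell types, treatments or segmentation methods.

The usual reading is still right when resolved tubular networks break into dots and form factor falls. It is also right when form factor rises and dots have become longer tubules whose continuity is confirmed at the same time point.

If your controls are dots and form factor rises, report that the mitochondria became less circular. Favor elongation or fragmentation only when same-day size and the raw shapes support it.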